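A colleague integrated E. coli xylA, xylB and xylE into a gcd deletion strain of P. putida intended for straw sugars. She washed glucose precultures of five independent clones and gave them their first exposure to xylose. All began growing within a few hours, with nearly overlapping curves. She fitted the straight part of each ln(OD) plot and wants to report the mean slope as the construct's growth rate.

Curves like these arise when the inoculated population grows as a whole, so her calculation is appropriate. Long, scattered lags would instead suggest mutants escaping a harmful component, which should be sought before boosting expression. Single-copy, natively regulated araE can cause this in P. taiwanensis with a XylE-containing module, where araCBAD alone works well. Her clones started promptly together on first exposure, leaving no time for rare mutants to take over. She should report the mean, spread and lag. Outcomes vary across laboratories, so she should recheck lags in any new host.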